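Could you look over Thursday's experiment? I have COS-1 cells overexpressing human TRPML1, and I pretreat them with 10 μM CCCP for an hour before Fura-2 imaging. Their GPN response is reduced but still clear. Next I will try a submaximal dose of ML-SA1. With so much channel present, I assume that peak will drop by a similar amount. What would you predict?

Expect the ML-SA1 peak to rise. CCCP generates oxidants that keep TRPML1 more active, and easier opening can outweigh the resulting partial depletion. Overexpression does not automatically make store content limiting.

Give GPN and ML-SA1 to separate sister coverslips in Ca²⁺-free solution containing 1 mM EGTA. For each, divide the baseline-subtracted CCCP peak by its vehicle counterpart. GPN below one with ML-SA1 above one suggests a sensitized, continuously leaking channel, which you can confirm by endolysosomal patch clamp. Keep your submaximal dose, since saturation can hide the increase.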